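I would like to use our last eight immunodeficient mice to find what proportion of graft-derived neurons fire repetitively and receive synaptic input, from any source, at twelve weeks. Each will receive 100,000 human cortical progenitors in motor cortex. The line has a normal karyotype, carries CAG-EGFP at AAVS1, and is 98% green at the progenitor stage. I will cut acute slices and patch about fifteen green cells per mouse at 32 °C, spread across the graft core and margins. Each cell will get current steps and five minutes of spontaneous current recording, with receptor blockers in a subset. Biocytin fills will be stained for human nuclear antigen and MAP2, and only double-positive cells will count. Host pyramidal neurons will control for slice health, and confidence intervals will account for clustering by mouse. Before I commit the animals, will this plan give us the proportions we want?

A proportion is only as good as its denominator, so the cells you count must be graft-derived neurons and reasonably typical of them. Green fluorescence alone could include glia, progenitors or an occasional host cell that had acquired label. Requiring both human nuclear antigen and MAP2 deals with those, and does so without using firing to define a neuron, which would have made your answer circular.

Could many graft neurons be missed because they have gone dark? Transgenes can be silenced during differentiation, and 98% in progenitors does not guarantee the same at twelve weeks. Would your recordings warn you if that happened? They could not, since a dark neuron would never be patched or filled. AAVS1 has a good reputation, but there is experimental evidence in transplanted neurons, though not much, that expression can fade there too. The extent has to be measured in each system. Should fading accompany maturation, you would be passing over the cells most likely to fire repetitively and receive input.

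So the present plan describes EGFP-positive neurons, and I would amend it before using your last animals. In each mouse, patch dim and nonfluorescent cells within the graft as well as bright ones, letting the biocytin and your two stains establish which were human neurons. Then, in sections from the same animal, pick out human MAP2-positive cells with the green channel hidden and score what fraction were bright enough to target. Use native fluorescence matched to the live slices, because an antibody to GFP would reveal cells you could not see at the rig.

Weighting the results from visible and invisible neurons by their shares of the graft will give the two proportions you want.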